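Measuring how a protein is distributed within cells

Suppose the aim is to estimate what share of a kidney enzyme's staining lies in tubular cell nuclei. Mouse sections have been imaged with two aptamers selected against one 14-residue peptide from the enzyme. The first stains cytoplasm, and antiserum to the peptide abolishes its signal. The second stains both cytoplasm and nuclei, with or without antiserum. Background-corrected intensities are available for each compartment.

The customary approach is to drop the unblocked probe and calculate from the other, but this may erase a real nuclear pool. Antibodies can concentrate on one half of such a peptide while an aptamer recognises the other. The differing patterns decide nothing, since epitope exposure varies with compartment and fixation.

Establish what the second probe binds before calculating. Immobilise the blocking antibodies on protein A beads and prepare washed portions with and without peptide. Incubate each aptamer with both, wash, elute, and count copies by real-time PCR. Enrichment equals copies with peptide divided by copies without. Enrichment of only the second aptamer supports an uncovered epitope.

Next, pre-incubate 250 nM aptamer with 12.5 µM recombinant enzyme and stain with the mixture. Nuclear signal should fall, while an unrelated aptamer's signal should persist. Confirm endogenous binding by pull-down and antibody blot, and see whether heat-induced retrieval brings the patterns together.

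If the binding tests agree, report nuclear intensity divided by total intensity for each probe separately. Additional nuclear targets remain possible, and knockout kidney is the better check for them.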